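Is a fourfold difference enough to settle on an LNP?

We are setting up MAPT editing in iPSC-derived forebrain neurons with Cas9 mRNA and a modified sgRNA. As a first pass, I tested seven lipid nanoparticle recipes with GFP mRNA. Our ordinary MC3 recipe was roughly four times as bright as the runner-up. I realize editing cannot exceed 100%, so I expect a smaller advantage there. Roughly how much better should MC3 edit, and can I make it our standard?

Those data cannot tell you how much better it will edit, or whether it will edit better at all. A ceiling would only narrow the gap, but switching cargo can flip the order. GFP needs one short transcript, while editing needs a long transcript and a small guide together. A recipe that is severalfold brighter can end up editing only about half as well. The evidence is too narrow to say how often, and the cause is unproven.

Keep your dimmer recipes and run them head to head with the MAPT cargo. Include varied compositions, such as MC3 with a cationic cholesterol derivative.

1. Encapsulate equal masses of Cas9 mRNA and your sgRNA.
2. Give 20,000 neurons 125 ng total RNA in 100 µL, and also test a lower dose, using three or more wells apiece.
3. Wait about fourteen days for indels to accumulate, then sequence.
4. Take ratios of mean indel fractions within each dose, and check viability.

Adopt a standard once it wins again with another particle batch and differentiation. If the candidates differ by no more than batches do, choose by toxicity and cost.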